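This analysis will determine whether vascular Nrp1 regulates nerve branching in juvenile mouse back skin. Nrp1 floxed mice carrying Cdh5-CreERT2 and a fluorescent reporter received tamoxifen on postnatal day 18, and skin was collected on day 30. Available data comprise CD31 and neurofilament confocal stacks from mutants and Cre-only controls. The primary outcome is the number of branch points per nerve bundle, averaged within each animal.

Conventionally, a genotype difference would be called endothelial, but this driver also recombines VE-cadherin-expressing perineurium, where receptor deletion can affect branching. We will therefore assign any difference to Cdh5-expressing cells.

Because a perineurial role for Nrp1 cannot be assumed, we will test its expression and loss in reporter-sorted sheath cells. If both are confirmed, we will add a Krt19-CreERT cohort, scoring labeled nerves against reporter-bearing controls with matched hair cycles and checking follicle health. Reproduction will support perineurial involvement. An endothelial conclusion will require reproduction with a driver shown to spare perineurium.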